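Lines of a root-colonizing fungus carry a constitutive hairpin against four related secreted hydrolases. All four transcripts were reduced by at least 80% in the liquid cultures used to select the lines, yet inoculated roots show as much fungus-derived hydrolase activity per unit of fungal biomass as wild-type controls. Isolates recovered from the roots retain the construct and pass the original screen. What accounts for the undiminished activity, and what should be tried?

Most likely some of the four targets escape silencing in the root. Even with a constitutive hairpin, genes silenced in culture can return to wild-type levels or exceed them in the host. The cause is uncertain: lowering one family member may induce another, the targets can be induced so strongly that they outrun silencing, or the promoter can weaken in planta. The recovered isolates rule out construct loss and permanent inactivation, but retesting them in liquid doesn't show that silencing worked inside the root.

The close second is hydrolases that your hairpin doesn't target. Fungi often induce a different set of secreted enzymes on a host, so your four genes may contribute little there. Third, knockdown may hold while the remaining enzyme is still enough to saturate your assay or accumulate to similar levels.

To separate these, run RT-qPCR on colonized roots at the time of the activity assay and one earlier point, in biological triplicate. Measure each target with primers outside the hairpin fragment, plus untargeted paralogs and the hairpin transcript, normalizing to two fungal reference genes. Include wild type, empty vector, uninoculated roots and liquid cultures. Compare gene by gene with wild type in the same condition and stage, because an average can hide an overexpressed target. Also assay a dilution series of the extracts with a short incubation, which will expose saturation in an afternoon.

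If targets have rebounded and hairpin expression has fallen, switch to a promoter known to be strong in roots. If the same genes escape in every line despite good hairpin expression, redesign the construct or make knockouts. Knockouts are also the answer if the residual protein proves sufficient. Where editing isn't practical, try hairpin expression from the host as well.

If the four targets are still down and the assay is linear, look for the other enzymes by RNA-seq or mass spectrometry of apoplastic fluid, with a zymogram as a cheap first look. Include unrelated families that cleave the same substrate. Enzymes abundant in wild type too were always the main contributors, whereas those raised only in your lines indicate compensation. Then target the main ones with a chimeric hairpin or Cas9. If there are too many, disrupt their shared transcriptional activator, accepting broader effects.

Whichever you find, select the next lines in colonized roots, using activity as well as each target's transcript level. Root-extract medium is an unreliable substitute. Until knockdown is confirmed in roots, normal colonization can't show that these enzymes are dispensable.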